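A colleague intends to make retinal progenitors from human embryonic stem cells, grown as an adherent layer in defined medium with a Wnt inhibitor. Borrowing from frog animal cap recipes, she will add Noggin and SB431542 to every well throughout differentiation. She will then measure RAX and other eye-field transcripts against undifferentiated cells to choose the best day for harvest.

Every well contains SB431542, so nothing will reveal whether it helps or hurts. Eye-field transcripts could rise above the undifferentiated baseline and still fall well short of what these cells would reach without it.

Blocking Activin/Nodal and BMP together makes retina efficiently from frog caps. However, in at least one human embryonic stem cell line under conditions like hers, continuous SB431542 and Noggin additively repress eye-field genes and favor other forebrain markers. Restricting SB431542 to the first four days still impairs eye-field expression. Those effects concern transcripts, whereas the frog outcome is graft fate, and the reason for the difference remains unknown.

Laboratories do not all see the same outcome, so she should test her own line. She should plate matched wells with SB431542 or vehicle, holding Noggin, the Wnt inhibitor and cell density constant. Across independent differentiations, she should compare eye-field and other forebrain markers on the same days, then compare the yield of retinal progenitors. She should keep SB431542 only if it improves retinal output, and choose her harvest day in the better condition.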